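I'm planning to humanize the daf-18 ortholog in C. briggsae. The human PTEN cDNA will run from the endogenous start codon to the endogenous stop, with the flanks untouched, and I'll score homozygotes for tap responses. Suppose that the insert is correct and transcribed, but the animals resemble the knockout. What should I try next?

You would be judging a foreign protein from a single way of expressing it. A transcript doesn't guarantee a working amount of protein, so a capable substitute can look dead, and you might drop a usable model.

In C. elegans, PTEN between the native promoter and 3′ UTR is transcribed but acts like a null, while another single-copy layout rescues. Low protein is only a suggested explanation, and whether C. briggsae behaves likewise needs checking.

First overexpress the cDNA from an extrachromosomal array in the relevant tissue. Rescue would point to the knock-in's expression design. In that case, borrow the entire arrangement that works in C. elegans, since its parts haven't been tested separately: native promoter, GFP::T2A, PTEN, unc-54 3′ UTR, and the selection cassette retained downstream. Test it against wild type and a matched null on the same day.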